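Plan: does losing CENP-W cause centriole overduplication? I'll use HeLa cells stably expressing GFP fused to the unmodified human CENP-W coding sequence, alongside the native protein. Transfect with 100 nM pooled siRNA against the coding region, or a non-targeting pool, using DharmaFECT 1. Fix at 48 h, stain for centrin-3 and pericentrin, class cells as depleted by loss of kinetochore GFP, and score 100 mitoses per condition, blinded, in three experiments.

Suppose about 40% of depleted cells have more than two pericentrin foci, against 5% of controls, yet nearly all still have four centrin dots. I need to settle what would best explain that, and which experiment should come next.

Four centrin dots is the normal mitotic complement, so the extra pericentrin foci argue against overduplication. Unresolved centrioles could cause occasional undercounting, but could hardly explain a rise from 5% to 40% in separate foci. The best explanation is pole fragmentation, probably because defective kinetochore attachments unbalance spindle forces and prolong mitosis. Foci lacking centrin would indicate fragmented pericentriolar material, while single dots would indicate split centriole pairs.

Next, I'll image live cells with a red centrosome marker, with and without the Eg5 inhibitor monastrol, comparing equal times in mitosis. If spindle forces are responsible, depleted cells should enter mitosis with two centrosomes that later fragment, and monastrol should reduce that fragmentation.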